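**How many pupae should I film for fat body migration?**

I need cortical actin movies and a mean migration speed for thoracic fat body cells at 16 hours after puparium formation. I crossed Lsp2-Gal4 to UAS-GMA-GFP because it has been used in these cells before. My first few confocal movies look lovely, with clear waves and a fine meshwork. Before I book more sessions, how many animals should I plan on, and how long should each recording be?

**Best answer**

Plan on about 20 per genotype for three hours, but switch to LifeAct-GFP first. GMA-GFP perturbs these cells' speed, seemingly lowering it, for unknown reasons. It lacks the heavy bundles and rings that give away Utrophin-GFP, which slows them, so lovely movies and precedent can't clear it. More animals would only make a biased mean more precise. LifeAct-GFP doesn't significantly shift speed with your driver.

That advice rests on particular transgenes, so test yours:

1. Make Lsp2-Gal4, nuclear mCherry pupae with and without LifeAct-GFP.
2. Film the thorax every 90 seconds in both. Low-power widefield is enough.
3. Track projected nuclei, fix errors, and keep tracks spanning 90 minutes or longer.
4. Average path length/duration within each pupa.
5. Divide the LifeAct mean by the control mean and subtract one. Bootstrap whole pupae for a confidence interval.

Take modest offsets seriously, since real phenotypes can be just 15%. Use your confocal bookings for 20-minute movies at 30-second spacing, checking for roughly two waves per cell and a shifting, partial cortical meshwork.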